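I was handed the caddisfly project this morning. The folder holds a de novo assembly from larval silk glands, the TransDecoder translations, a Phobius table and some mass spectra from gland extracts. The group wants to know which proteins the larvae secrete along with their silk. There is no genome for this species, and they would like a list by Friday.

I could just filter the table, but nothing verifies these starts. If TransDecoder translated part of a 5′ untranslated region, a real signal peptide could sit far enough inward for Phobius to label it transmembrane. I would lose it without noticing.

I need a second pass, then. After checking that the 5′-partials were included, I'll pull out negatives whose first helix begins before about residue 70. Each gets shortened to the closest methionine upstream of that helix, preserving the core, or marked unresolved if there isn't one. Then I'll rerun Phobius and keep only edits that produce a signal peptide. Those join the original positives, logged and flagged, before I drop anything still containing a helix.

Could I be disguising real anchors? Yes, and I have no error rate to lean on. Peptides from a removed segment would warn me, so I'll search the spectra against untrimmed sequences. I'll also check homolog starts, conservation of the removed segments and a second cleavage prediction. My cutoff is provisional, and frequent rescues near it would mean raising it.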